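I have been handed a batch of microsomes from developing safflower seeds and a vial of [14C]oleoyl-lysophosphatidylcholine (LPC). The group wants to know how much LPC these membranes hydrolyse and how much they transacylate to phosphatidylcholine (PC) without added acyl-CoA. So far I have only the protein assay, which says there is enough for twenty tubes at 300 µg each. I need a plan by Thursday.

My first thought was to add plenty of substrate, but a large excess can make free fatty acid the main product and hide transacylation. So I need the endogenous LPC per tube, E, first. I will isolate it by TLC and quantify its methyl esters by gas chromatography against an internal standard.

Safflower has about 14 nmol/mg protein. If mine agrees, E is 4.2 nmol, and my addition, A, will be 4 nmol. Weak counts will call for a higher specific activity. The evidence on overdosing is thin, so alongside a 15-minute time course at 30 °C, I will try 0.5, 1, 2 and 5 times E.

I must also scrape diacylglycerol, since its label probably comes from new PC. With T as counts in PC plus diacylglycerol and H as counts in free fatty acid, my transacylated share is T/(T + H).

Finally, the native pool dilutes my tracer. I will use S = stock specific activity × A/(A + E) and estimate PC formed as T/(2S), assuming complete mixing. Otherwise I would report about half the amount.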